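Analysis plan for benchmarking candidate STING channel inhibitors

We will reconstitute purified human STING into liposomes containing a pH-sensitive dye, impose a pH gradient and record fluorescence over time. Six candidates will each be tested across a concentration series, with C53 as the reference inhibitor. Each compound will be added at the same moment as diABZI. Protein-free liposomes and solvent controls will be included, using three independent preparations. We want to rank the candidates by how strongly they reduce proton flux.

The order of addition matters when C53 is used in cells. In human fibroblasts and U2OS cells, supplying it with the agonist keeps STING from reaching the Golgi, so a lost response could reflect misplaced protein. That finding is not uniform among laboratories and calls for imaging in the cells concerned. Here, purified STING already sits in the membrane across which flux is measured, and it has no transport step to complete. Simultaneous addition is appropriate, and the analysis will follow the usual course.

1. Calibrate fluorescence against known pH values for each preparation, with the gradient collapsed, so that signals are comparable between batches.

2. Examine each compound in protein-free liposomes. Flag concentrations that change the dye's fluorescence or make the membrane leak, since either would distort apparent inhibition.

3. Fit the early, approximately linear part of each pH trace to obtain an initial rate. Keep the fitting window, buffer, gradient and solvent concentration the same across conditions.

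4. Subtract the rate in matching protein-free liposomes to obtain the rate attributable to STING.

5. Calculate percent inhibition as 100 × (1 − corrected rate with compound / corrected rate with solvent). Both rates must come from the same preparation at the same diABZI concentration.

6. Accept a preparation only if its solvent control is clearly above background leak and C53 reduces that signal.

7. Fit a concentration-response curve for each compound in each preparation. Report maximal inhibition and the half-maximal concentration, treating the three preparations as the independent replicates. If a curve does not approach a plateau, report inhibition at the highest usable concentration without extrapolating.

The resulting ranking will describe inhibition of proton flux through reconstituted STING. We will add the compounds together with diABZI as designed and rank all six against C53.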